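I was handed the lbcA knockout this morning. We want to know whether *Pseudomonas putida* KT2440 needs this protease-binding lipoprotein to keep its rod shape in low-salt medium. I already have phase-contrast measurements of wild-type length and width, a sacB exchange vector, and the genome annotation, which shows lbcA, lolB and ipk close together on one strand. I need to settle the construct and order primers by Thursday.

My habit is to delete in frame, but lolB and ipk are essential and lie downstream. Even an in-frame deletion could remove an internal promoter or destabilize their message, leaving me with only wild-type segregants.

What works in relatives? In *P. aeruginosa*, this gene reportedly resists in-frame deletion yet can be replaced by aacC1, provided the cassette faces the operon's direction. That should outweigh my taste for unmarked alleles. The evidence is thin, though. Rescue by the cassette's promoter is untested, and I am inferring that *P. putida* behaves alike.

I will replace lbcA with aacC1 pointing toward lolB, with its own promoter and no terminator after it. My downstream arm must preserve lolB's ribosome-binding site and start codon, including any overlap. I will counterselect on sucrose plus gentamicin, then confirm that the vector and every intact lbcA copy are gone, since single crossovers are resistant too. The cassette stays, because the strain may depend on its promoter.

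Altered LolB levels could themselves change shape. I will therefore compare lolB and ipk transcripts with wild type, and credit lbcA only with defects that it alone reverses in trans.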